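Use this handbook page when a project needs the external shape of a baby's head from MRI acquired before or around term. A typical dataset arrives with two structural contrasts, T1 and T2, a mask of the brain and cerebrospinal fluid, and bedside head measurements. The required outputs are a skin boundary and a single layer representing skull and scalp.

1. Reject cropped scalps and outlines deformed by motion or swelling, because the true shape is unavailable. Cropping may cost half of a brain-focused collection.
2. Withhold T2 by default. Although extra contrast sounds harmless, it can make Betsurf's scalp errors about twice as large, and older newborns are affected too.
3. Threshold T1 where w0 × w1 × (m0 − m1)² peaks, using the fractions (w) and mean intensities (m) of darker and brighter voxels. This separates head from background with fewer extreme misses.
4. Fill all three planes to close cavities, then extract a one-voxel shell. Subtract brain and fluid from the solid head to obtain the combined layer.
5. Trace roughly three babies at four ages each, since these recommendations have had little testing. Have others redo two to reveal human error.
6. Score thresholding and T1-only Betsurf by two-way nearest-boundary distance, charting individual means, 95th percentiles and maxima by age. Averages conceal local failures, so break near-ties on the tails. Require proven improvement before restoring T2.
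7. Compare circumferences with bedside values, including offset, because correlation alone misses consistent oversizing.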